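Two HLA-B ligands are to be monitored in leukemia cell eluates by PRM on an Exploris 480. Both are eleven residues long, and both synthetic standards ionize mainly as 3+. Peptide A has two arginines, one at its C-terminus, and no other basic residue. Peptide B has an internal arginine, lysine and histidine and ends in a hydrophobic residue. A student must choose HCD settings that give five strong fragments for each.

Fragment spectra arise when collisions heat an ion and protons promote cleavage along its backbone. Basic side chains hold protons back, so any surplus proton probably lowers the energy required.

**1. Which peptide should need less energy?**

Peptide A should, because its charge exceeds its Arg, Lys and His count. That predicts better than the C-terminus does. Try a normalized energy in the mid-teens, about half the default 30. Start B, and A's 2+ form, around 26 to 30. This gap of ten or so is thinly supported, so measure it.

**2. Should scoring the fifth strongest fragment raise A's estimate into the twenties?**

It should not. Gentle collisions can already produce several abundant, specific fragments, while harder ones can destroy the longest.

**3. How is the estimate checked?**

Infuse each standard and test each charge from 4 to 42 in two-unit steps, with five scans apiece in randomized order. Average them, omitting precursor-derived ions and fragments below three residues. Take the energy where fifth-ranked absolute intensity peaks, with lower values on both sides.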